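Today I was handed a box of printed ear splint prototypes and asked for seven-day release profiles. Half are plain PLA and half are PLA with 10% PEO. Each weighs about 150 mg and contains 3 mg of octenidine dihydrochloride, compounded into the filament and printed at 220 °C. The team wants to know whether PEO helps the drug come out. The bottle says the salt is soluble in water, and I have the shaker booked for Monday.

That label describes unheated powder. After printing, my drug may be poorly soluble though still active, so water could make both polymers look equally useless. The evidence is slim, so I'll check by heating powder to mimic compounding and printing, then measuring its solubility at 37 °C in water and 2 wt% Tween 20.

Tween will be my starting medium. For 3 mg in 20 mL, a threefold margin requires heated-drug solubility of at least 0.45 mg/mL. Otherwise I'll increase the volume. I'll run water and simulated wound fluid alongside, since Tween probably flatters real delivery.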